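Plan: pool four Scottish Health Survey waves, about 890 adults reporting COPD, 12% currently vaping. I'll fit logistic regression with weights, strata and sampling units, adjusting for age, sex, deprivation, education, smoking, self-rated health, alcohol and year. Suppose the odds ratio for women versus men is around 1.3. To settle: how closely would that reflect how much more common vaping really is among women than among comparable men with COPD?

The habit of reading an odds ratio as a ratio of prevalences grew out of work on rare diseases, where odds and probabilities are almost equal. It relies on the outcome being uncommon in the groups compared, or on the association being weak. Vaping at 12% is not especially rare, so some overstatement is expected, and its size can be calculated.

The prevalence ratio equals OR/(1 − p + p × OR), where p is the prevalence among comparable men. With p at roughly 10.5%, an odds ratio of 1.3 gives 1.26, corresponding to about 13.2% among women. Vaping would then be 26% more common rather than 30%. For even half of the apparent excess to disappear, prevalence among men would have to exceed 40%.

The overall figure could also conceal subgroups in which the approximation is worse, since vaping is likely to be concentrated among smokers and younger respondents. Yet a male prevalence of 20% gives a ratio of 1.23, and even 30% gives 1.19. Averaging across the sample should therefore lower the ratio only slightly further.

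An odds ratio of 1.3 would thus closely reflect the adjusted prevalence ratio, which would be roughly 1.25, or about three percentage points more vaping among women. Marginal standardisation of the fitted model can supply that figure directly. The gap between the two measures is trivial beside sampling uncertainty: about 107 vapers imply a rough 95% interval of 0.85 to 2.0 for the odds ratio, so the sample alone would not establish that women vape more.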